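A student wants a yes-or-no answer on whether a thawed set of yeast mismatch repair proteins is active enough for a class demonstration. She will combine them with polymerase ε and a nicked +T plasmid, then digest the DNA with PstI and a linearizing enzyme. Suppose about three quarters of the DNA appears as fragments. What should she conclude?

Most people would first calculate 100 × fragments / (fragments + full-length linear DNA) and read the answer as repair.

1. When can that reading mislead?

It misleads when repair is weak. PstI nicks unrepaired +T sites, and a close nick in the complementary strand, likely due to Mlh1-Pms1, lets a small fraction break without being repaired. Faint signals therefore call for a cytosine-cytosine mispair and a control from which only polymerase is withheld.

2. Could that account for her result?

It could not. Most of her substrate would be cleaved, far more than this small background can supply. It might shift the exact percentage, but she only needs to know whether the proteins work.

3. Does she need a control for strand displacement?

She does not. That concern applies to polymerase δ, for which one tests mispair dependence with Msh2-Msh6(F337A) and avoids subtracting a reaction without Msh2-Msh6. Polymerase ε does not restore the site that way. She should score the gel as usual, conclude that the proteins are active and use them for the class.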